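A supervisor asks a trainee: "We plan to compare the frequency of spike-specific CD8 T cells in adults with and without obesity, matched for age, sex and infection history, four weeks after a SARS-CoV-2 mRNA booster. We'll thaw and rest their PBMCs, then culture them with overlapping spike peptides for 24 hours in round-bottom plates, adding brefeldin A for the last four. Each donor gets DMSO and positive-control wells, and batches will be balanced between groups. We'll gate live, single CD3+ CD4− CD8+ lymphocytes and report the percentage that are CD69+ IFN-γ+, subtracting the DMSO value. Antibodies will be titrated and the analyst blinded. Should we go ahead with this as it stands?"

The assay counts CD8+ T cells that display CD69 and accumulate IFN-γ between hours 20 and 24. Recognition of a spike peptide produces that phenotype, but cytokines can induce both markers without it, so the question is whether such cells could contribute unequally to the two groups.

Higher baseline activation in obesity should appear in the DMSO wells and be subtracted. Matching covers the obvious donor differences, while balanced batches, titration and blinding address technical bias. None of these calls for a change.

The timing is harder to dismiss. For twenty hours before brefeldin A is added, spike-specific CD4 and CD8 cells secrete freely into a tightly packed pellet. Their IL-2 and IFN-γ, together with the IL-12 and IL-18 that activated monocytes can supply, may recruit bystanders. MAIT cells are especially responsive, as are some γδ and conventional memory T cells. Most MAIT cells fall within a CD3+ CD4− CD8+ gate. Because this cascade starts only when peptide is present, DMSO subtraction leaves it in the result, and the positive control cannot reveal it.

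The contribution need not be small. If MAIT cells made up 5% of the gate and just 2% responded, they would add 0.1 percentage points, comparable to a real spike-specific response. Nor can it be assumed to cancel between groups, since circulating MAIT cells are often reduced in obesity and monocyte cytokine production is altered. An apparent deficit in vaccine-specific CD8 cells could therefore reflect fewer responsive bystanders.

Gating out MAIT cells would remove one source, but shortening the period of free secretion addresses the shared cause, and peptide-driven IFN-γ is readily detected within six hours.

As it stands, the design carries a real risk of mistaking a difference in bystander activation for a difference in vaccine response. The study should proceed with a stimulation of about six hours, with brefeldin A added within the first hour or two.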